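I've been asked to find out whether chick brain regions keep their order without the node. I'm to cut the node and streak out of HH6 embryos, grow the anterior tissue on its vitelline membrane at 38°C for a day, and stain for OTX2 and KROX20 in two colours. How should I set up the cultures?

Most people would worry that the tissue is too young to make KROX20 alone, but explants cut at HH6 express it reliably.

What concerns me is that I'm reading position a day after cutting a growing sheet. Parts that used to hold each other in place can move separately, and any empty space gives them somewhere to go. Where they finish then says little about where they began.

My cut leaves a slot between two halves of neural plate. With room to spread, they fold separately, grow forwards, collide and push back into the slot. That often carries OTX2-positive forebrain and midbrain behind KROX20-positive hindbrain, and I'd credit the node with setting a polarity that movement had simply turned around.

So the midline must heal, and the explant must be held tightly. I'll use filter-paper culture, clear away yolk and saline, and push the sides together with an eyelash knife until they touch. Then I'll burn small spots in the membrane with a soldering iron at about 250°C, close to the edge and all the way round. Pilots will settle a distance that keeps the slot shut without scorching. Before incubating, I'll confirm that the edges still meet and record which end is anterior.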